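How could you shrink a child's eye movements without touching the child? Try losing a few samples. With a slow tracker, the group with patchier recordings can appear to make shorter jumps of gaze, even when everyone passes quality control. Possibly the gaps chop up the longer jumps.

Now, how could you improve a memory score? Let people forget. If rejecting a near copy of a picture counts as noticing the difference, someone who cannot retrieve the original earns the point too. Both numbers move for reasons we never meant to measure.

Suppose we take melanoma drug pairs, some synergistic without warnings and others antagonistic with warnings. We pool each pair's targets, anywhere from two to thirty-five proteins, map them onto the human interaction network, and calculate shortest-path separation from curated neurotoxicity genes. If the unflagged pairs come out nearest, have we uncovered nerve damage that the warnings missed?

Notice that we've reduced very unequal lists to one number each. Whenever a side trait pushes such a number, the group with more of it stands out falsely. Our equivalent of dropped samples or forgotten pictures may be plentiful, well-connected targets, with short routes to everywhere. That hasn't been tested, but we could be raising a false alarm.

What we know is that synergistic, unflagged pairs tend to be nearer both to toxicity genes and to disease genes. So don't read nearness as danger. Try unrelated gene sets and random targets matched for number and degree, which should show whether the nearness is generic. Then let a random walk spread from the real targets, returning to them half the time, and test the most visited non-target genes for enrichment. This better distinguishes efficacy from general and liver toxicity. For nerves and heart, however, the ordering can stay backwards. Check how much your neurotoxicity list overlaps the melanoma genes, and claim no nerve risk from either score alone.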